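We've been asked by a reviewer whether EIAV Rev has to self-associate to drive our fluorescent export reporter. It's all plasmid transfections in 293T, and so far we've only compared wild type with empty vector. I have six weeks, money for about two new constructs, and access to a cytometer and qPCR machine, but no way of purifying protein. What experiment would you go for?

I'd make a self-association mutant that still reaches the nucleus, then try to rescue it by fusing on a heterologous oligomerization domain. Loss of activity alone could reflect misfolding or poor RNA binding, whereas rescue points to self-association itself.

For the first construct, use L95D with a C-terminal SV40 nuclear localization signal (NLS), locating the residue by alignment. Plain L95D also loses nuclear localization, so it fails even where self-association isn't needed. The NLS only partly corrects this, leaving modest reductions ambiguous. If your unspliced reporter is several kilobases long, I'd choose E109K instead. It localizes normally, so a defect is easier to interpret, but residual self-association can hide dependence. For the second, add a GCN4 leucine zipper to your mutant through a flexible linker, keeping the same tag as wild type.

- In weeks one and two, clone and sequence both while titrating wild type to find the reporter's unsaturated range.
- In weeks three and four, compare empty vector, wild type, mutant and zipper fusion in three independent transfections. Per well of a 24-well plate, start with 200 ng reporter, 50 ng of a different-colored marker and 5, 20 or 80 ng Rev, made up to 500 ng with empty vector. Read median fluorescence in marker-positive cells at 48 hours, and check Rev levels by western and localization by staining or fractionation.
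- In week five, measure unspliced reporter RNA in total, nuclear and cytoplasmic samples to confirm an export effect. Include DNase treatment, no-RT controls and a nuclear marker such as NEAT1. That leaves a week spare.

Even partial rescue at comparable expression and localization supports a requirement for self-association. Failed rescue is inconclusive, because the zipper may impose the wrong geometry or Rev may need more than a dimer. In that case, report that the residue matters and leave the mechanism open. If L95D-NLS itself stays largely active, self-association is probably dispensable. Limit any claim to your reporter, since dependence tends to increase with transcript length.

If you can borrow an inducible FKBP dimerization system, use it instead of the zipper, since you can compare the same protein with and without ligand. If you can stretch to differently tagged copies, confirm the association defect by co-immunoprecipitation from RNase-treated lysates, which needs no purified protein.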